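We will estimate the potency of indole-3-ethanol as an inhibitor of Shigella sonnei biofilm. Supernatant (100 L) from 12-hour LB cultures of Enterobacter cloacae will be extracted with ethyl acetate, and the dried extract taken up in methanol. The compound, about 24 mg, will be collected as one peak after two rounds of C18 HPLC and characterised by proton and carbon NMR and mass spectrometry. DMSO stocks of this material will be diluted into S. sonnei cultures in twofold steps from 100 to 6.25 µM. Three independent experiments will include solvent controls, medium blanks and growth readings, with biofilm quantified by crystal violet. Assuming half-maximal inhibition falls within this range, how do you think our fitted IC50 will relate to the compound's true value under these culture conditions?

Let's start with what else could be in that peak, because we have concentrated 100 L of broth and both purification rounds use the same separation chemistry. Indole-3-ethanol has simple NMR spectra, so an organic impurity above a few percent should be visible. Suppose something escapes at 1 to 2%. Across our doses it would be present at roughly 0.06 to 2 µM, and to explain the inhibition it would have to work there, extract into ethyl acetate, co-elute twice and go unnoticed by mass spectrometry. That is possible, but nothing here points to that combination.

We could also be weighing residual water or solvent. With 24 mg, however, weighing is reliable, and even 5% inert mass would raise the apparent IC50 by only about 5%. That is small beside the scatter of a crystal violet assay.

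We should therefore expect the fitted IC50 to be close to the compound's true value under these conditions, roughly within one twofold dilution step, with poorer precision if it lies near either end of the range. Commercial indole-3-ethanol would provide a cheap confirmation, and we would expect it to give the same curve.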